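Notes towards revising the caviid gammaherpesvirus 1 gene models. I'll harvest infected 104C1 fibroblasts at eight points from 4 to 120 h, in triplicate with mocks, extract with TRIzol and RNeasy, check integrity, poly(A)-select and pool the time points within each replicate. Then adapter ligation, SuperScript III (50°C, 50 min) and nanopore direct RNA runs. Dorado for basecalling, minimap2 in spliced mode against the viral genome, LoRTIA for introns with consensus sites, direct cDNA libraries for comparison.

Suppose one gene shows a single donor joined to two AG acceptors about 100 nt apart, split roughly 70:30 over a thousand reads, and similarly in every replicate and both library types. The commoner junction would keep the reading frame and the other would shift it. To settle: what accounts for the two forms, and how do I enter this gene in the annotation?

The minor form has about 300 supporting reads, and sampling error on its share is roughly 1.5 percentage points. Nanopore errors can displace an aligned junction by several bases, but that is far short of 100 nt, and would hardly deliver hundreds of reads to a second consensus acceptor.

Reverse transcriptase can jump between repeats and mimic an intron. However, direct RNA sequencing reads the RNA itself, with the SuperScript strand serving only as support. A copying artefact would be enriched in the cDNA libraries, whereas these proportions agree.

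Pooling and turnover matter more for the ratio. Time points rich in viral RNA will dominate, and nonsense-mediated decay could deplete the shifted form. Thus 70:30 describes pooled polyadenylated RNA and need not hold at any one stage, although neither effect creates a junction.

The two forms are best explained by genuine alternative 3′ splice-site selection. Enter one gene with two transcript isoforms sharing a donor, giving both acceptor coordinates and their read support. Make the frame-preserving form, at about 70%, the primary coding model. Annotate the other with its predicted altered C-terminus and stop codon, noting that translation is unproven and flagging possible decay if that stop lies more than about 50 nt upstream of a later junction.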